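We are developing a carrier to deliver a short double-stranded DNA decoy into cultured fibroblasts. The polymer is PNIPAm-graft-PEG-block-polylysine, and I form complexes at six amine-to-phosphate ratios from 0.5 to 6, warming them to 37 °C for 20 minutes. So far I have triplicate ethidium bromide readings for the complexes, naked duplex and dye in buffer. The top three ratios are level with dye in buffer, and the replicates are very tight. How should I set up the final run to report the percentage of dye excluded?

Your final run needs an extra series containing polymer and dye without DNA. This type of copolymer can reduce ethidium fluorescence by roughly 25% on its own, so the floor for your complexes may be well below dye in buffer. Your top three ratios could therefore still contain accessible duplex. Tight replicates offer no protection, because all of them share the same bias.

1. Prepare the six sets of complexes as before.
2. For each ratio, make a blank with an identical polymer concentration, replacing the DNA with buffer. Give it the same dye and the same 20 minutes at 37 °C.
3. Read four kinds of well on one plate: dye in buffer (B), naked duplex with dye (D), complexes with dye (S) and the six polymer blanks (P).
4. Work out the quenched fraction, q = 1 − P/B, for each concentration. You can keep a single blank only if q is zero within error across the series. Do not borrow the 25% figure, which is preliminary and may not hold in your buffer.
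5. Calculate relative dye accessibility as 100 × (S − P)/(D − B), using the P that belongs to each S. The denominator keeps B because naked duplex contains no polymer. Subtract the result from 100 to get the percentage exclusion.
6. Plot the corrected values and check that they level off.
7. Verify binding by gel retardation, and use light scattering for any claim about compactness. Accessibility is not the fraction of DNA left uncondensed.

The correction is approximate, since bound and free polymer may quench differently, and intercalated dye may be dimmed too. Your existing plate supports only a provisional range, because its accessibility values would be low by 100 × qB/(D − B) points. The carrier may still exclude dye very well, but wait for the new blanks before quoting a figure.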